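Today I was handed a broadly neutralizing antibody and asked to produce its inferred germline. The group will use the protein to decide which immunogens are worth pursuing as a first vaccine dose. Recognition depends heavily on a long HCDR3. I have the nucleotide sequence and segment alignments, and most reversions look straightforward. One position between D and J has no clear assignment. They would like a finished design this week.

I should start from what this protein is for. If we wanted the lineage's history, I would use nucleotide alignment and phylogenetic inference. But we want a proxy for cells in many future recipients, each of whom trims and joins segments independently. Their usual residue here may be neither the mature one nor the one D encodes. Leaving the mature residue in could also favor binding and let weak immunogens through.

First I need heavy-chain repertoires from several unexposed people. They must be very deep, because long-HCDR3 precursors can occur less than once in a million sequences.

Next I will revert the plainly templated D and J residues and turn the stretch from the D motif to the J-encoded end of HCDR3 into an amino acid query. The spacing stays fixed, the end is anchored, and the unassigned position becomes a wildcard. Mutated D positions may match either their germline or mature residue. The V-D junction can be anything.

I will run the query on HCDR3s of my antibody's length, then broaden to other long loops if matches are scarce. After collapsing each clonotype to one count per donor, so that expansions cannot sway things, I will tally all twenty amino acids. Each frequency is that residue's count divided by all matches. The most frequent goes into the design, even if I expect it to hurt binding.

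To trust the choice, I need to see it in independent clonotypes across donors, and it must stay ahead whichever donor I drop. Sparse counts or a near tie will be reported as uncertain.

My handover should say that this practice rests on a single position in a single antibody, with no demonstrated benefit for human priming. One construct misses junctional diversity and may still contain mature residues, so hits will eventually need testing against diverse natural junctions.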